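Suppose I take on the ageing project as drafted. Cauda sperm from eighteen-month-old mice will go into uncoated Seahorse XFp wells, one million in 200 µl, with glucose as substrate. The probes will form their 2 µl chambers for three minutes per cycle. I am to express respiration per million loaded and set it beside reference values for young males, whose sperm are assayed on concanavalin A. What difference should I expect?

The two assays put their cells in different places relative to the detector. One holds them where the reading is taken, while the other lets them spread through the whole liquid. A local measurement responds to what is nearby, so equal totals can give wildly unequal signals without any difference in activity.

The young sperm are stuck to the floor of the chamber. My old sperm would be distributed over a hundred chamber volumes, with only about 10,000 enclosed at a time. Even if age does nothing, I'd get around 1% of the reference value, possibly lost in background. We could end up announcing a mitochondrial collapse that was entirely geometry.

I can keep the sperm swimming, provided I run young controls the same way and raise both loads to about 8 × 10⁶ per well. My instinct says that 40 million per ml must turn hypoxic. In practice, oxygen dips during a reading and comes back fully with two minutes of mixing and one of waiting, and basal respiration and acidification hold for roughly 50 minutes. That is established for only one strain, so I'll inspect our raw oxygen traces for the rebound.

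I'll drop the first two cycles and average the next four. Afterwards I'll mix each well, count 10 µl, and normalize to the sperm in 2 µl, which should be near 80,000.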